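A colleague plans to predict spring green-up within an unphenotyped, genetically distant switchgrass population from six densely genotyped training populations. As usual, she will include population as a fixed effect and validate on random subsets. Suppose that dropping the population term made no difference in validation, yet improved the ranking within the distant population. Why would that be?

Her validation never tests an unfamiliar population, which is where the penalty appears. There, a fixed population factor typically takes about 0.05 off the prediction-phenotype correlation, and substituting principal components occasionally takes off 0.4. The factor may discard information about allele effects, though that explanation is untested.

Outcomes vary across labs, so she should exclude each training population in turn and compare factor, component and intercept-only genomic BLUP within it. I recommend fixing only the intercept unless that comparison consistently favours an ancestry term.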